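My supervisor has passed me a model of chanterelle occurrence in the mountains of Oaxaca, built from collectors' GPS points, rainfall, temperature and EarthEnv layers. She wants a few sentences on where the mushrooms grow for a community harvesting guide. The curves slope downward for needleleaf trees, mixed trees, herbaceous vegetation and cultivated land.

I should map each cell's strongest land class score before drafting anything, counting unmodelled classes but skipping open water. Then I'll see whether high suitability coincides with weak scores, and whether collection points score below background.

These layers combine what grows there with how consistently different maps label it. Inconsistent labels dilute every class, which could explain all my downward slopes. Taking them literally might send harvesters to woodland margins for no reason. If the good sites do score low, I'll leave avoidance and edges out and ask for field descriptions.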